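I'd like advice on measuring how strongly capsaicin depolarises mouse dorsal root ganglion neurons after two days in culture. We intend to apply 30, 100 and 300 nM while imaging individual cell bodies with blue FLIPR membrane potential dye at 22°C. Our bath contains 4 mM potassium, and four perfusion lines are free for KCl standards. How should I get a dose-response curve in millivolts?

Fill those lines with 15, 30, 60 and 120 mM K⁺ for a Nernst calibration, reducing Na⁺ to match and leaving dye and quencher unchanged. Avoid assigning voltages from Goldman-Hodgkin-Katz with published permeabilities, which returns only half to two-thirds of the real change in some HEK cultures.

Before capsaicin, record baseline, F0, and each plateau, F, at about 30 seconds, both minus background. For every preparation, regress ln(F/F0) on ln(K/4) across the four standards without forcing the line through zero.

The important check is the slope, |z|, against the dye's apparent charge magnitude of about 0.7. Ganglion cultures like yours give about 0.6–0.7, which is encouraging, though their accuracy is an inference from electrical agreement in HEK cells. At 1 or higher your responses may come out too small, and well under 0.6 they might be twice their true size or more. Patch such preparations, and any with a bent plot, before quoting voltages.

For preparations giving straight lines in the expected range, build your capsaicin curve from ΔV = (25.4 mV/|z|) × ln(F/F0).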